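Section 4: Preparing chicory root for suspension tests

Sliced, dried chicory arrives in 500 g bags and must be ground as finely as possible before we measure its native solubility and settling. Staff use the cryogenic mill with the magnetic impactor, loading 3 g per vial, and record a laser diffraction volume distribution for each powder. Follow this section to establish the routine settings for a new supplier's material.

1. Hold the timing at 5 minutes of precooling and four 3-minute cycles with 1-minute cooling pauses, so that runs are comparable.
2. Grind separate 3 g portions at 10, 8, 12 and 15 per second. Never simply select the maximum and extend the run. An intermediate rate can roughly halve the diameter, while prolonged fast milling can stall or even coarsen the powder.
3. Select the lowest surface-weighted mean, 1/Σ(vᵢ/dᵢ), where each size class has volume fraction vᵢ and diameter dᵢ. Inspect the 90th-percentile diameter as well, because large particles settle first.
4. With that rate fixed, test 1-, 2-, 3-, 4- and 5-minute cycles. Adopt the earliest point at which size flattens, which saves nitrogen.
5. Grind new portions at the selected and adjacent rates, because rereading one powder cannot reveal variation between vials.
6. Leave the root unroasted. Roasting can aid grinding, but it alters solubility and composition.

These starting values have limited support. Redo step 2 for any new material, load or vial, and do not apply them to ball or rotor mills.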